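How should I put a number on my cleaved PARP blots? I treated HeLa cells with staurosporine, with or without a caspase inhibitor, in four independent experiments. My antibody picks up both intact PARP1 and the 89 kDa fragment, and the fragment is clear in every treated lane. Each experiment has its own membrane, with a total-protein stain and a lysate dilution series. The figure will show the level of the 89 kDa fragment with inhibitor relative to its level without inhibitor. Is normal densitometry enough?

A hasty verdict that these blots need fragment calibration would be wrong, and would cost you needless work. That concern arises when different forms are compared, as in reporting the percentage of PARP1 cleaved. An antibody can give unequal signals per molecule for an intact protein and a fragment even when both contain its epitope, so such percentages need an antibody-independent check. Similar care applies when a missing band is taken to mean no cleavage.

Your figure compares one visible fragment with itself. Whatever its signal per molecule is, the same factor appears above and below the division line and cancels. Normal densitometry is enough.

1. Use the dilution series to confirm that the 89 kDa band and the total-protein stain respond linearly across the range of your samples. Reimage or reload anything outside that range.

2. Measure the 89 kDa band in each lane, using consistent boxes and the same method of local background subtraction.

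3. Measure the total-protein signal over the same vertical span of every lane, and subtract its background as well.

4. Divide each fragment intensity by the total-protein signal from its lane. This accounts for differences in loading.

5. Within each membrane, divide the normalized value with inhibitor by the normalized value without it. Keeping each pair together prevents differences between membranes from entering the ratio.

6. Take the logarithms of your four ratios, calculate their mean and its 95% confidence interval using the t distribution, and transform back. Plot the individual ratios alongside this geometric mean and interval.

7. Label the axis "89 kDa PARP1 fragment, relative to staurosporine alone," and show a representative blot with its stain.

You can then report the result as the fold change in that fragment's level when the inhibitor is present.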